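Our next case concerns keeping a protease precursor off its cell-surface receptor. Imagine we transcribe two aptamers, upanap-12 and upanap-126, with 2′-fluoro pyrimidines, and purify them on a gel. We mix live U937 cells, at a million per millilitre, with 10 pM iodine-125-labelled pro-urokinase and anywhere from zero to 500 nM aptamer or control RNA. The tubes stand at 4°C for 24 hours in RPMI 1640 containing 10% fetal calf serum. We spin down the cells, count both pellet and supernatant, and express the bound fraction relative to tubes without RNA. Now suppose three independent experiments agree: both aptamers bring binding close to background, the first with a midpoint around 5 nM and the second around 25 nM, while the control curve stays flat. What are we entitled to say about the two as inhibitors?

The tubes share cells, serum and tracer, so nonspecific effects of adding RNA should appear in the control curve, which is flat. Counting both pellet and supernatant corrects for tracer delivery, and 4°C largely suppresses internalisation. At 10 pM, the tracer is also far too scarce to deplete either aptamer.

RNA survival need not cancel, since differently folded sequences can decay at different rates. To explain the whole gap, however, upanap-126 would have to fall to about one-fifth the surviving fraction of upanap-12. The dominant serum nucleases cut at pyrimidines, which the 2′-fluoro groups protect, and the cold slows the remaining activity considerably. Such a large selective loss is unlikely, and a gel of RNA recovered at 24 hours would confirm this if needed. Degradation would also weaken inhibition, so it cannot account for the blocking itself.

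Both aptamers can therefore be described as sequence-specific, essentially complete inhibitors of pro-urokinase binding to U937 cells, with upanap-12 about fivefold more potent under these conditions (IC50 about 5 nM versus 25 nM). These midpoints are assay potencies, and they do not by themselves establish dissociation constants, direct overlap with the receptor-binding site, or performance at 37°C.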